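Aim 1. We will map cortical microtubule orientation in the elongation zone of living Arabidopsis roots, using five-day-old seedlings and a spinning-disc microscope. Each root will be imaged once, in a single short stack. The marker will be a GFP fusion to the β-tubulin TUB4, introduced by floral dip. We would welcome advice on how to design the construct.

Review: Photodamage, the usual objection to live imaging, hardly applies to one short stack per root. My concern is that you are tagging a building block in order to see the finished structure. A cell can make a tagged subunit yet leave it unassembled, and tissues can differ in how much they use. Any GFP-TUB4 that your elongating cells leave out will give a haze with no orientation to measure.

This is what wild-type GFP-TUB4 does under its own promoter: it labels shoot microtubules but remains cytosolic in roots. Please specify the Thr166-to-alanine variant, T166A, which labels root arrays strongly, probably because it escapes phosphorylation. Fuse GFP to the N-terminus of the full-length coding sequence, behind about 1.5 kb of native promoter. Budget for examining the roots of about ten independent lines. No growth defects are reported, but that evidence is qualitative, so compare elongation, skewing and cell-file twisting with untransformed seedlings.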